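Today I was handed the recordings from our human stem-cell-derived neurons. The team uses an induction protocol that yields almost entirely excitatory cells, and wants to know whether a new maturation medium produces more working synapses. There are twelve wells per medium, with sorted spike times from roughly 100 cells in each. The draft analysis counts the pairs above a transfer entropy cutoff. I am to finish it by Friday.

What would that count include? Transfer entropy also rises when one cell's spike forecasts another's silence. Having only excitatory cells doesn't protect me, as anticorrelated, largely unconnected pairs can still fill the upper tail. A medium might change their number without adding synapses.

So my priority is the sign. From binarized trains I'll calculate P(target fires later | source fired) minus P(target fires later | source silent), plot transfer entropy against it, and log each well's negative tail fraction. Only positive pairs stay. If negatives are plentiful, that should buy more than removing background coordination. I can't call them inhibitory.

I need to define "later" before dropping anything, though, or I could reject real synapses. If our timing is tight and latencies vary, I'll sweep lags at about 1 ms resolution and use each cross-correlation peak. That hasn't been validated together with signed scores, so I'll simulate known circuits at each medium's firing rates and set cutoffs at equal precision.

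Then I'll compare the fraction of pairs retained per well, remembering that quieter cultures reveal fewer of their synapses.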